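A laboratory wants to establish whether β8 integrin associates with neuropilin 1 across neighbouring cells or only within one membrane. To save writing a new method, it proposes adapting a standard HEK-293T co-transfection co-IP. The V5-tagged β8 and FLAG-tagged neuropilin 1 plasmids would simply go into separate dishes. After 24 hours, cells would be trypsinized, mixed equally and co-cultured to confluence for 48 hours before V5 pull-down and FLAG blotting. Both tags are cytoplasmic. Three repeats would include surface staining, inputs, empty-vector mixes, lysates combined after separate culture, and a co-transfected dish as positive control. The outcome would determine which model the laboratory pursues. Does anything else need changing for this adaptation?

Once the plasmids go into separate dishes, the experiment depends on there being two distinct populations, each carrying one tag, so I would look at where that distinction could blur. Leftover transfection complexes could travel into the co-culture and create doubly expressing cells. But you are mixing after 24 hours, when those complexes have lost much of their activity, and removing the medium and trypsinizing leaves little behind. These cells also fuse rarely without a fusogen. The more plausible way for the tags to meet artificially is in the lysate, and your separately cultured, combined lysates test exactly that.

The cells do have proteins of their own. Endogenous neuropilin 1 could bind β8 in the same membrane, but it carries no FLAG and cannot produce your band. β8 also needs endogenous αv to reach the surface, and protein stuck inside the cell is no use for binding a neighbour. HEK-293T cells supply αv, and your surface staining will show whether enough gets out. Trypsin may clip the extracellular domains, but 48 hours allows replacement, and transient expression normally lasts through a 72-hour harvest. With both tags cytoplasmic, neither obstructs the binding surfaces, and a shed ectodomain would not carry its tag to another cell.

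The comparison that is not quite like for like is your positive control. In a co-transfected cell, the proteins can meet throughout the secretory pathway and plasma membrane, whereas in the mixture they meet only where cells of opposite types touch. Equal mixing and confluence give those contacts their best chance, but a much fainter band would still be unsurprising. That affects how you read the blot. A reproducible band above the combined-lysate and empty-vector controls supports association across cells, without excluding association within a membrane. That leaves what to conclude if only the co-transfected dish gives a band. Inspecting the protocol would not uncover the main hazard here, which came to light when this pair was tested experimentally. Capture of neuropilin 1 from an adjacent cell can depend on the β8 cell having been given neuropilin 1 as well. Without it, the intercellular signal can be undetectable. Support for this is slender and qualitative, and the reason is unsettled, but your separate dishes create just that condition. Comparing β8 cells with and without added neuropilin 1 would reveal it.

I would change the design to include both. Keep your present mix, and add one in which cells carrying β8-V5 and cytoplasmically HA-tagged neuropilin 1 are mixed equally with the neuropilin 1-FLAG cells, using the same 24-hour and 48-hour timings and three repeats. Score only FLAG relative to recovered V5, because HA could come from the same membrane, and compare it with combined lysates of those same two populations. A band in either co-culture above its control supports association across cells. If both are blank, report it as undetected under these conditions.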